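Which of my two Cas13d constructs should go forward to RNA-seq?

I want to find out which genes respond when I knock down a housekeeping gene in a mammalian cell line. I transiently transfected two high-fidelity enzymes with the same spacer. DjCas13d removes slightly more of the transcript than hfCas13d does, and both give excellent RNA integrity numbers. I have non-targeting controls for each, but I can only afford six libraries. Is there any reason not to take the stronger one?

Housekeeping transcripts are usually abundant, and that should decide your enzyme. Target binding activates Cas13d to cut bystander RNAs, so more target means more active enzyme. Against abundant transcripts, DjCas13d can push hundreds of genes up or down while rRNA looks intact. Non-targeting guides leave the enzyme inactive, so they cannot subtract this effect. hfCas13d usually gives similar knockdown with far fewer changes.

Look up your target's expression in your cells. If it is in the top 5% of transcripts, use hfCas13d, although no safe cutoff is established. Spend your libraries on three targeting and three non-targeting samples. If depletion is inadequate, try other guides first.

Published experience is mixed, so check your own system before sequencing. Co-express an untargeted fluorescent reporter and, at 24 to 48 hours, divide its targeting-guide signal by its non-targeting signal for each enzyme. A ratio reproducibly below one suggests collateral cleavage, but a normal ratio does not prove specificity. Confirm key hits without Cas13, because even hfCas13d can cut bystanders when targets are extremely abundant.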